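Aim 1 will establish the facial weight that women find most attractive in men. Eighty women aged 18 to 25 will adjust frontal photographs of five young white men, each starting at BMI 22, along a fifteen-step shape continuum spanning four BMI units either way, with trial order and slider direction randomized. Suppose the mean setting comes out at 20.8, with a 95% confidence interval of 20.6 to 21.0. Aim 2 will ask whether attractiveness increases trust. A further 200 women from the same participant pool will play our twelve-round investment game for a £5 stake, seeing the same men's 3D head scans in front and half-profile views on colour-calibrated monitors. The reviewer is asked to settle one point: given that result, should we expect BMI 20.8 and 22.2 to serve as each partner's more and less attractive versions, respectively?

The interval is narrow, so sampling error among these women hardly threatens the ordering. Randomized order and slider direction deal with simple response biases, and the second group comes from the same pool. Could morphing itself explain the preference? The 20.8 face is further from the original than the 22.2 face, so any artefacts should count against it, yet women moved towards it anyway.

But 20.8 was measured on frontal photographs, and the game uses 3D scans with a half-profile view. In a frontal photograph, I judge weight largely from width and outline. A half-profile adds cheek projection, jaw definition and the contour under the chin, while rendering changes the shading. A reduction that looks lean in one format could look drawn in the other. Using the same men preserves identity, and calibration preserves colour, but neither makes the preferred BMI equivalent.

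How much movement would matter? The midpoint of the two versions is 21.5. If I assume attractiveness falls roughly symmetrically around its peak, an upward shift of only 0.7 units erases the contrast, and anything larger reverses it. That is little more than one step on the original slider. The confidence interval says nothing about such a shift. Nor does a mean across five men place each man's optimum below 21.5, and Aim 1 never measures how much less attractive 22.2 looks.

I have no grounds to predict a reversal, but the margin is thin enough that a null result for trust could simply reflect a failed manipulation.

My answer is therefore no, we should not rely on these values as each partner's more and less attractive versions. I am confident that Aim 1 is insufficient, though unsure which version would win. Before Aim 2, I would have a separate group rate each man's scan across the continuum, in the game's views, and choose his pair from those ratings.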